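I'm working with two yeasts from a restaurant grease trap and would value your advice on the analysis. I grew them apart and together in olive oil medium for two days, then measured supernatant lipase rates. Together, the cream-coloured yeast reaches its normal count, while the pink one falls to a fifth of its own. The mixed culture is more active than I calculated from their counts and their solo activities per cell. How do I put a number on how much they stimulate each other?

First find out whether there is any stimulation. Secreted activity can reach a ceiling as cells become more numerous. If your pink yeast is still near its ceiling at a fifth of its count, you have understated its contribution nearly fivefold. I cannot say whether these lipases behave that way, so test it.

Start by combining solo supernatants to see that the rates add once dilution is accounted for. If they do not, this plan will not work.

Next, grow each yeast by itself to several final densities that take in its solo and mixed counts, always with the same oil and two-day harvest. Fit both a line through the origin and un/(K + n), where n is density, u is the ceiling and K is the density at half that ceiling.

Using the better-supported fits, total the predicted activities at the mixed counts (P) and solo counts (S). Keep the simple total of your measured solo rates as a benchmark, which S should match.

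Report P − S for population change and observed activity minus P for apparent stimulation, with counting and fitting errors. A poor calibration could also leave an excess.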